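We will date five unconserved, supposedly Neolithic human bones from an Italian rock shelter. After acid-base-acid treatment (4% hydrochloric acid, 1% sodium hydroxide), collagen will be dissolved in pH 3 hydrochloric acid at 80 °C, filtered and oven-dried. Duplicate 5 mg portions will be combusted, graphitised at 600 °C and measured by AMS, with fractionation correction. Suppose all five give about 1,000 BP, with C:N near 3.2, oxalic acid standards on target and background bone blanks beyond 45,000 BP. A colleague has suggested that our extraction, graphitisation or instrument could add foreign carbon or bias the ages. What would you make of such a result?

I would accept that these bones are medieval and that the Neolithic attribution is wrong. An age near 1,000 BP calibrates to roughly the late tenth to mid-twelfth century AD, depending on the individual measurements and their errors.

Laboratory contamination is a fair thing to consider, but the amount required rules it out. Neolithic bone of about 6,000 BP retains roughly 47% of the modern radiocarbon level, whereas bone of 1,000 BP retains about 88%. To turn one into the other, roughly three-quarters of the measured carbon would have to be modern. A 5 mg collagen portion contains about 2 mg of carbon, so around 1.5 mg of that would need to be foreign, in every portion from all five bones.

The background bones test this directly, since they have essentially no radiocarbon of their own. Taken through the same procedure, readings beyond 45,000 BP limit added modern carbon to less than about 0.4%. That would shift a Neolithic date by only a few decades and a medieval date by a few years. The on-target oxalic acid standards exclude a substantial bias from graphitisation or the instrument, and fractionation has been corrected.

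The samples themselves give no reason for doubt. They have not been treated with conservation glues, the acid-base-acid steps remove carbonates and most humic material, and a C:N ratio near 3.2 is what well-preserved collagen should give. That ratio can miss slight contamination, but would hardly survive replacement of most of the carbon by soil organics. Agreement among five bones also fits a shared period of burial far better than erratic contamination.

Rock shelters were often reused, and later graves can be cut into prehistoric deposits. I would report the calibrated dates with their quality controls and revise the site interpretation to include medieval human remains.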